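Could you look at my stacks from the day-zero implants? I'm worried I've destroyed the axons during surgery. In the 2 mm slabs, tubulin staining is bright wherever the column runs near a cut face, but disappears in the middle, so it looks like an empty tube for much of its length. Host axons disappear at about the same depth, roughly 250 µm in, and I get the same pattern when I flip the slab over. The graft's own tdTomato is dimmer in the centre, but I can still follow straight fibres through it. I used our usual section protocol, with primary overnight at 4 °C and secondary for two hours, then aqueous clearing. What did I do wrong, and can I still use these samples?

Your axons are probably fine, and the antibodies simply haven't reached the middle. Host axons vanish at the same depth from either face, which surgery would not cause, and the straight tdTomato fibres suggest the graft is intact. Their mild dimming is probably light scattering.

A section protocol is too short for 2 mm slabs, but you can restain them. Image the tdTomato first, then try this on one slab:

- Wash out the clearing solution in PBS for a day.
- Permeabilise and block for two days in 0.5% Triton X-100 with 5% serum.
- Incubate in primary for five to seven days, rocking at room temperature to 37 °C, with 0.02% azide. Replenish it halfway, because abundant tubulin soaks up antibody.
- Give the secondary four to five days, washing for a day before and after, then clear again.

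Host axons staining evenly through the centre will tell you it has worked. Only suspect damage where graft fibres are broken or buckled beside well-stained host axons.

If the centre stays blank, or you need an answer sooner, wash and recut the slabs at 100 to 200 µm on a vibratome and use your usual protocol. Embed them in agarose and cut parallel to the column to help keep it in place.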